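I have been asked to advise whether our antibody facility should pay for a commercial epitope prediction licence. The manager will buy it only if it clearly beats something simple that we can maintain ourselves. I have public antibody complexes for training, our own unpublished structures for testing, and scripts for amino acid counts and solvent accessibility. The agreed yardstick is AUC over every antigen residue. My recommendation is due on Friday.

My advice depends on a fair baseline, since a needlessly weak one would flatter the product. What does the yardstick reward? Core residues count as negatives, so recognising surface earns credit.

My instinct is to count only accessible residues and deal with burial separately. But epitopes differ only modestly from other surface, so I would be stripping out much of the usable signal. Adding exposure afterwards would not bring it all back, probably because a region's composition says things that geometry misses. A 10% accessibility cutoff could cost several hundredths of AUC, enough to sway this purchase.

So I will label residues within 4 Å of antibody as epitope and put everything else, core included, in the background. With pseudocounts, I will compute log[p_epitope(a)/p_background(a)] per amino acid, sum it over a wide, distance-weighted neighbourhood, and blend in exposure. All tuning stays within training families.

Then I can compare both predictors, family by family, on antigens unrelated to the training set. My memo should also say that either score partly reflects finding surfaces.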